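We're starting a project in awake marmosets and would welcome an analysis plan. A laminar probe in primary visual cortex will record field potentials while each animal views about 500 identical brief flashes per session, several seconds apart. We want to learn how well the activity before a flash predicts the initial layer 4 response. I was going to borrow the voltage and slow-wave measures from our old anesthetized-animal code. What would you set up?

Make the frequency band something you select from the data. Your old code probably divides 1–5 Hz power by 1–50 Hz power. In awake mouse barrel cortex, that choice understates the predictability of whisker responses, and tuning the numerator, typically to about 1–27 Hz, raises held-out variance explained by about half. The benefit in marmoset visual cortex is an open question, so build a three-way comparison into the analysis. It needs no extra recordings.

1. Start with one field potential channel near layer 4. Reserve 30% of each session's trials, and use no filter that moves the response backward in time.
2. Extract the early response and subtract its onset voltage. The whisker recipe uses the first 25 ms, but visual responses arrive later, so place your window according to the latency in your training trials.
3. Summarize the waveforms with two principal components, and divide each component's weights into quintiles.
4. Measure activation in millivolts by averaging the 10 ms before the flash and subtracting the average from −1000 to −200 ms.
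5. Take a spectrum of the 2 s before the flash. Compute power from 1 Hz to an upper limit as a fraction of 1–50 Hz power, for limits ranging from 5 to 40 Hz.
6. Use activation and that fraction to predict each component's quintile mean. A Gaussian-kernel support vector machine with scale 3 and box constraint 1 is a workable choice.
7. Pick each session's limit by five-fold cross-validation on the training trials.
8. Score variance explained on the same reserved trials for 1–5 Hz, fixed 1–27 Hz and the tuned band, with shuffled labels to show chance.

If your cortex behaves like the mouse's, expect 1–5 Hz to trail the wider bands. Use the simplest option that matches the best score, taking a fixed band in a tie, and report its performance on the reserved trials.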